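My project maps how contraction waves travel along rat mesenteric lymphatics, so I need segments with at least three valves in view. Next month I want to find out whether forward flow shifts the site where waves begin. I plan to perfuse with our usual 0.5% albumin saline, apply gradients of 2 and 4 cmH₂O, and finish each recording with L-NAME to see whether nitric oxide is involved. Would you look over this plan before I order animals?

Add 1 mM L-arginine to the albumin saline, and fill the tubing, pipettes and lumen with it. Without this nitric oxide precursor, vessels as long as yours usually keep pumping unchanged at those gradients, even when healthy. Their resistance probably keeps shear too low, so an unmoved initiation site would tell you little. With it, most should contract less often and less strongly, and some may stop, leaving no waves to map at that step. Describe the responses as arginine-enhanced.

Also move the L-NAME test to different vessels. Arginine competes with the blocker and often preserves inhibition at 100 µM, which could look like a nitric oxide-independent mechanism. Going up to 1 mM L-NAME weakens contractions even without flow.

Because unsupplemented long segments have little response to block, use unsupplemented two-valve segments, which usually respond unaided. Compare their flow responses before and after 20–30 minutes of 100 µM L-NAME in the bath.

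This advice rests on limited rat mesenteric work, so try a few vessels on your own pipettes before placing the full order.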